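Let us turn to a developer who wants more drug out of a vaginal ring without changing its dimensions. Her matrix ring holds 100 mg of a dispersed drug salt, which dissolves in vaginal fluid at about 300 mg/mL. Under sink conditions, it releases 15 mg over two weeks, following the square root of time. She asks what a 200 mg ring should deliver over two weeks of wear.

Ask first whether the fluid can accept more drug. The vagina holds only about 0.5–0.75 mL, which a poorly soluble compound can apparently saturate. Release in the body then stops rising with loading, even while sink tests separate the rings. But look at her solubility. Half a milliliter could dissolve 150 mg, ten times the whole fortnight's release. The matrix therefore controls delivery, and ordinary square-root scaling applies. Multiply 15 mg by √(200/100), and tell her to expect about 21 mg.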